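Dear student,

Anyone who has purified yeast complex I over two columns expects the NADH it consumes to measure that enzyme. But another NADH-oxidising enzyme can travel with it, in amounts that differ between preparations, and lend activity to a mutant that has none.

Voltage imaging has a similar trap. Sensor inside the cell, probably in acidic compartments, adds light that gets attributed to the surface, so cells seem to differ in voltage. In both, an uneven hidden contribution passes for a difference in the thing under study.

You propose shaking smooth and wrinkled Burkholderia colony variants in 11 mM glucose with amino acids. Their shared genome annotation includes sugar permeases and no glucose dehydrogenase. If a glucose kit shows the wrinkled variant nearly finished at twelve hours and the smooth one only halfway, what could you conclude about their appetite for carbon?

Your glucose loss, like the NADH rate or the cell's brightness, has two contributors. Besides taking glucose up, these bacteria oxidise it to gluconate, which remains in the medium until later. Both appetites would be overstated, unequally, and their order could reverse. You could conclude only that glucose disappears at different rates.

This happens even without an annotated dehydrogenase, and gluconate can reach roughly 30–90% of the supplied glucose, depending on the variant. Please measure both compounds in the same supernatants over time, include any 2-ketogluconate, and compare the variants by six times the drop in the combined concentration.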